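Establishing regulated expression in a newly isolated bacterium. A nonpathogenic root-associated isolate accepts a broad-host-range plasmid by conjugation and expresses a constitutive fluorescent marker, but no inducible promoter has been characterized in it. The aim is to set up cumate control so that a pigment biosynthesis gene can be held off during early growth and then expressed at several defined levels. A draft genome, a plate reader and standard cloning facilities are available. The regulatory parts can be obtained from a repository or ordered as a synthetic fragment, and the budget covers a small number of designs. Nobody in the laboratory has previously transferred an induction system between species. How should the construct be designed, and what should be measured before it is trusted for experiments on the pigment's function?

I would build one plasmid on the backbone that already works, with cymR driven by the proven constitutive promoter and a fluorescent reporter behind a strong promoter carrying the CuO operator, such as the Marionette P_CymRC. Use the codon-optimized cymR, but specify the wild-type residues Ser110 and Ala171. The evolved CymR^AM (S110G, A171V) leaks more and narrows the titration range on pBBR1, though your host and backbone may differ. Separate the units with terminators and make the reporter easy to swap. Order three designs: this one, one with a different CymR level, and one with a second operator.

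First search the genome for cym and cmt genes, since some root bacteria degrade cumate. Then work through these checks.

1. Measure growth and fluorescence per OD at 0, 1, 3, 10, 30, 100 and 300 µM cumate in three independent cultures, keeping ethanol constant. Include empty vector and constitutive controls.
2. Follow induction through a whole growth curve. A fading response that recovers on redosing suggests degradation.
3. Check by microscopy or cytometry that intermediate doses give uniformly intermediate cells.
4. Confirm plasmid retention under your experimental conditions.
5. Insert the pigment gene, delete any native copy, and repeat the titration measuring pigment against a control lacking the gene, because slight enzyme leak can accumulate visible product. Test your phenotype in the empty circuit and bare backbone strains too, with and without cumate, since CymR itself can affect the host.

If it leaks, raise CymR or weaken the pigment gene's ribosome binding site. If it stays off, check the promoter without cymR. Use mini-Tn7 integration for persistent leak or work on roots without antibiotics, and try TetR if cumate is consumed.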